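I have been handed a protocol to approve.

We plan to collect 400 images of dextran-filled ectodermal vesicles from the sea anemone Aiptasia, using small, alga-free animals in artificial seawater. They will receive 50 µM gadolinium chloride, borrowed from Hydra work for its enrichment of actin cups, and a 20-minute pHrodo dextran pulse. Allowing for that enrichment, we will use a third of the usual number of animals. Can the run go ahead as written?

Most people would worry about algal fluorescence being mistaken for vesicles, but these animals have no algae.

What bothers me is that the budget counts precursors while the experiment needs products. Wherever more steps separate the two, a change of conditions can leave plenty of the first and few of the second. I remember that mosquitoes kept hot can carry malaria cysts in the gut without the parasites ever reaching their salivary glands, so gut counts exaggerate infectiousness.

Cups would be my gut cysts, and filled vesicles my gland infections. If the drug adds only cups, I will get about a third of the images and have no animals ready to make up the difference.

In intact Hydra, this dose markedly increases cups but gives no detectable increase in filled vesicles after that pulse. The finding is thinly supported and unexplained, and I can only suspect it in an anemone. I will restore the full animal number, calculated from untreated vesicle yield. Then I will pulse treated and control animals together, in three preparations of about ten per condition, wash, and count vesicles over equal areas. A real benefit should appear in that count, and I will approve a reduction only if it does.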